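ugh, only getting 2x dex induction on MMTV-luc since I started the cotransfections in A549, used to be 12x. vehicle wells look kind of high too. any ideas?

My best bet is that the raised vehicle signal is squeezing your fold induction, and the timing points to something in the cotransfection. If you're adding GR, excess receptor can activate MMTV without dex and amplify the response to serum steroids. A549 cells have their own GR, so omit it or titrate down to 1 to 5 ng per 96-well transfection, and switch to charcoal-stripped serum the day before dosing.

Next is DNA load, since strong promoters compete for transcription factors and extra lipid stresses the cells. Keep reporter and total DNA at their original amounts where possible, and try fivefold less expression plasmid, balanced with empty vector. Check raw firefly and any Renilla separately too. A shifting normaliser distorts the ratios, in which case use total protein instead.

One plate should sort this out. Run reporter alone, reporter plus empty vector, and reporter plus three doses of your plasmid, each with vehicle or fresh 100 nM dex for about 18 hours. If empty vector hurts induction, blame DNA load or promoter competition. If only your construct does, it's the protein, and may be real biology.

If reporter alone also gives 2x, replace the vehicle and medium in case of dex contamination, check whether the serum lot changed, and then thaw earlier cells. Always dose vehicle wells first to avoid carryover.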